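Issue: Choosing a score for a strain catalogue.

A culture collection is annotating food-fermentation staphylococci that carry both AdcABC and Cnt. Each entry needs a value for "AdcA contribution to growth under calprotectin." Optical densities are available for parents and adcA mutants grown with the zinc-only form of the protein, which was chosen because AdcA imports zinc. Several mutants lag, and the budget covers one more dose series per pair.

Action: Spend that series on wild-type calprotectin. The existing scores may overstate AdcA's contribution, because the variant leaves manganese and iron unbound. Those metals probably impede zinc capture through Cnt's metallophore, so a lagging mutant might keep up under native protein.

1. Prepare 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added zinc and manganese. Extra manganese could bring the problem back.
2. Cover doses from harmless to strongly inhibitory for each parent.
3. Using blank-corrected densities, calculate R = treated/untreated. Enter 1 − R(mutant)/R(parent) for each dose.
4. List the variant scores separately, as dependence on AdcA when other metals remain available.
5. Follow up scores near zero with cnt and double mutants. A double mutant weaker than both singles indicates overlapping functions.

Support for this effect is limited and its mechanism is unproven, so do not apply a common correction factor. To check an isolate, compare both single-site variants at equal concentration. A defect seen only with the zinc-only form points to the unbound metals.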